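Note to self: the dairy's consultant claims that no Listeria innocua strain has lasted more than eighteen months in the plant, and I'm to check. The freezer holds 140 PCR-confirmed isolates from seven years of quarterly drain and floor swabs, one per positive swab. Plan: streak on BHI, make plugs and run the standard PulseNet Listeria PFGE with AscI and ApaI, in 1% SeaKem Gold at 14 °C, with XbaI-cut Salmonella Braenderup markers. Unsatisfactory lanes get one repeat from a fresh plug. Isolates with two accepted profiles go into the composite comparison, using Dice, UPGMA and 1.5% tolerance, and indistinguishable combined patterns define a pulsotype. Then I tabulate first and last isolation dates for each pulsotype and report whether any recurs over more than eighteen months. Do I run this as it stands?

The PulseNet protocol was standardized for Listeria monocytogenes, chiefly to match isolates in outbreaks. L. innocua is close enough in cell wall and base composition that the lysis, enzymes and run conditions should generally transfer, and the Salmonella marker works regardless of the test species. The 1.5% tolerance is conventional, and two enzymes give reasonable discrimination. Band changes over seven years could split a lineage, but near matches will remain visible in the dendrogram. Quarterly sampling with one isolate per swab can miss a resident, which limits a negative conclusion without undermining a positive one.

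What cannot be assumed to transfer is that nearly every strain gives a readable pattern, with failures arising at random from bad plugs. Some bacteria, including some Listeria, carry phosphorothioate modifications that make their DNA break during electrophoresis in Tris buffer, leaving a smear. Methylation can likewise block a restriction enzyme. Both are inherited properties, so a fresh plug run the same way would fail again. Under the present rule, every isolate of such a lineage would drop out before the dates were tabulated. If that lineage were the long-term resident, the table would appear to support the consultant because the counterexample had been discarded. Nothing yet shows that this collection contains such a strain, but one is enough to decide the claim, and the remedy costs little.

The two kinds of failure can be told apart on the gel. Smearing beside sharp markers suggests degradation, and the Tris-dependent kind is usually suppressed by thiourea, whereas DNA remaining near the well suggests incomplete lysis or digestion.

The method is very likely adequate for most isolates, but the exclusion rule should change before the run. Keep the standard protocol, and repeat any smeared lanes with about 50 µM thiourea in the running buffer. Keep every isolate still lacking two profiles in the table with its date, and sequence those isolates before reporting that no type recurred beyond eighteen months.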